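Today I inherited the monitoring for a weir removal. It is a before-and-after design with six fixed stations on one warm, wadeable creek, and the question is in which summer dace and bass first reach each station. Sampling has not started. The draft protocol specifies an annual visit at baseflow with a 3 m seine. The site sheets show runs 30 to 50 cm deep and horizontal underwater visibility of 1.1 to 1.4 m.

I am dating arrivals, so every missed fish could make colonization look a year late. My instinct is to keep the net because visibility is marginal, but that reasoning fails. Seines also detect less as water clouds, and these depths benefit only an underwater observer. For open-water fish, I can often expect double or triple the detections by snorkeling, with some advantage remaining near 1 m.

I will switch to snorkeling now, before the baseline, so that a gear change cannot masquerade as recovery. Each station will be 100 m long, searched upstream in good daylight at about 2 m per minute, at least twice each summer. I will log clarity, depth, velocity and temperature, and use capture when visibility is under 1 m.

The supporting evidence spans few species, so I will seine after some swims where these fish already live. Once I have modeled detection p, I will choose the number of independent visits k to make (1 − p)^k small before reporting that a species has not arrived.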